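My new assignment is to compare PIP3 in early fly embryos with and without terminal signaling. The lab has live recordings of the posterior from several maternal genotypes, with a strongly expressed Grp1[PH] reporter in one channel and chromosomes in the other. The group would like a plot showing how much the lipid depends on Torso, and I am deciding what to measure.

I cannot assume that the poles go dark. This reporter can stay polar and even broaden without Torso, possibly by binding other lipids when PIP3 is low. Comparing pole with trunk might give me the answer backward.

So I will segment single buds in three dimensions. Membrane will be dilated minus eroded bud, restricted to pixels over 105% of mean perinuclear cytoplasm. Cytoplasm will be the eroded bud without its nucleus. My readout is the raw membrane mean over the raw cytoplasmic mean, averaged per embryo at each frame.

Can I use any frame? No, because GCL leaves normal buds little Torso to lose, and a decrease apparent at cycle 10 metaphase can be missed 150 seconds beforehand. I will register movies to that metaphase, plot the five minutes leading up to it, and reserve my Mann–Whitney test for metaphase.

I still need true wild type, gcl mutants as a high control, a membrane marker for geometry, and several thresholds. These are relative readings with little validation behind them, so I should try another sensor too.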